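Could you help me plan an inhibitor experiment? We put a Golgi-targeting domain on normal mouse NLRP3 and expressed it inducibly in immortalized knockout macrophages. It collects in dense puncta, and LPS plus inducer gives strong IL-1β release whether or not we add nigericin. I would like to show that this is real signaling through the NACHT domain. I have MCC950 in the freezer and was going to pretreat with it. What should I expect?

NLRP3 that is activated by forced clustering can resist MCC950 while still using its NACHT domain. Clustering probably relaxes the closed form that the drug holds, so expect mild inhibition at most, despite the normal sequence and pretreatment. That explanation is inferred from a few engineered mouse constructs, so test yours as follows.

1. Run 0.1–10 µM MCC950 alongside 0.5–2.5 µM oridonin, 0.1–0.5 µM RRx-001, 1.5–6 µM CY-09 and 0.3–1.25 µM G5. Including these other mechanisms matters most.
2. Add compounds 30 minutes ahead of LPS and inducer. Sample about 11 hours later and report IL-1β as a percentage of that construct's vehicle value.
3. Check that MCC950 blocks both R258W and wild type given nigericin.
4. Exclude doses that suppress a trimerized pyrin domain, because those act outside NACHT.
5. Make a Walker A mutant of your fusion to prevent ATP binding.

Suppression by the other compounds, together with an inactive mutant, supports your claim whatever MCC950 does. Suspect simple pyrin domain crowding if the signal survives every drug and the mutation.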